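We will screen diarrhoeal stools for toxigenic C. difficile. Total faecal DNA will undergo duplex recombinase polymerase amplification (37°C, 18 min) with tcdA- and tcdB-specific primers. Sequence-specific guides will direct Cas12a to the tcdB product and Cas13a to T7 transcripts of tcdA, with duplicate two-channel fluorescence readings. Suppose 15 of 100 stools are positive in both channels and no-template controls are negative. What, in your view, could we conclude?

A stool extract differs from a no-template control in containing abundant human and microbial DNA, along with whatever survives purification. The clean controls therefore argue against reagent contamination and primer artefacts, but cannot by themselves establish specificity in stool.

One possibility is that amplification at 37°C, which tolerates some mismatches, copies DNA from other enteric bacteria. To give a false signal, however, that product must also contain a sequence recognised by the guide, and a double positive needs this to happen for two different targets. Common diarrhoeal pathogens such as Salmonella, Shigella and Campylobacter lack close counterparts of these genes. Related toxin genes in Paeniclostridium sordellii deserve a sequence comparison, but they are divergent and toxigenic strains are uncommon in stool. Cross-reaction is very unlikely to explain a meaningful share of 15 positives.

Faecal nucleases could also cut the reporters without any target, an effect absent from the controls. They would have to survive extraction and dilution and attack both reporters strongly. With purified DNA this is unlikely, and the stools that remain dark provide a better matched background than water does.

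Inhibitors and competing background DNA act in the opposite direction, and their effect varies between stools. Without an internal amplification control, some samples with low bacterial loads could be missed. This weakens the negatives somewhat without undermining the positives.

The reasonable conclusion is that 15 of the 100 stools contain detectable tcdA and tcdB sequences, indicating toxigenic C. difficile at a plausible frequency for diarrhoeal specimens. Any tcdB-only samples should be reported separately as potentially toxigenic. The result does not show that toxin is present or that the organism caused the diarrhoea, since carriage is common. Diagnosis needs clinical context, often with a toxin assay, and claims about sensitivity and specificity need comparison with reference PCR or toxigenic culture.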